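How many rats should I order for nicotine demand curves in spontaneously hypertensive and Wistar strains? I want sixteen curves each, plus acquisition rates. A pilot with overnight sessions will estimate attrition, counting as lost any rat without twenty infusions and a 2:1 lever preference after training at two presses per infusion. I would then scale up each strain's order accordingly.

Your order rests on a failure rate measured at one early cutoff, and such rates count the slow among the incapable. Drug-tolerant Toxoplasma can likewise appear dead at a week, because its plaques need about twelve days.

Some rats take substantial nicotine yet discriminate only as ratios rise, probably because random pressing suffices while infusions are cheap. Your pilot could overstate attrition, especially in the hyperactive hypertensive strain, inflating both the order and the strain difference.

Give each strain concurrent saline controls, and replace twenty with the upper 95% confidence limit of their mean infusions. Carry non-discriminators above that limit into escalation, counting them as late acquirers if they reach 2:1 over a preset window. Divide sixteen by the fraction acquiring early or late, then allow for catheter losses and controls.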